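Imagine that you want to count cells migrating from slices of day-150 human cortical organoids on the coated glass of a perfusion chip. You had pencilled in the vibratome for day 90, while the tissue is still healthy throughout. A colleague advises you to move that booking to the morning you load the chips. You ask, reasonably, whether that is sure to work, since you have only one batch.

Yes, that schedule works. Freshly cut slices of mature organoids attach to coated glass, and cells sprout and migrate from them. You still need a good coating and living tissue, and nobody can promise you every slice.

Think about where your original booking leads. You would cut handsome slices, float them for two months, and find that they would not stick. In practice, even a few days afloat brings that failure. Perhaps the cut face heals over, or perhaps the slice curls away from the glass, but neither idea has been tested. Your colleague's advice rests on bench experience, without a side-by-side comparison of schedules.

So here is what you do. Keep the organoids whole until day 150, and get the chips coated. That morning, cut slices 200–250 µm thick. Rest them in the incubator for one to three hours, which is a working routine and not a measured deadline. Then plate them.

You will probably see dead centres, as we often do past a hundred days. Accept them. Cortical organoids generally have less necrosis than unguided ones, and the dead part tends to fall out as you cut or over the next few days. What remains is a living ring, which attaches and sprouts. Please don't throw it away.

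What if your timetable forces a gap? Try that gap first on several organoids from the batch. Slice half early and float the slices for the intended time, then cut the others on plating day. Plate about ten slices per group identically. Count those attached after the day-two medium change, and look at outgrowth on day four. You will learn whether the gap matters, though not why. If both groups do well, the gap is acceptable. If both fail, check coating, handling and tissue health, and repeat. If the floated group does clearly worse, cut fresh.

With your one batch and a free choice of dates, move the booking.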